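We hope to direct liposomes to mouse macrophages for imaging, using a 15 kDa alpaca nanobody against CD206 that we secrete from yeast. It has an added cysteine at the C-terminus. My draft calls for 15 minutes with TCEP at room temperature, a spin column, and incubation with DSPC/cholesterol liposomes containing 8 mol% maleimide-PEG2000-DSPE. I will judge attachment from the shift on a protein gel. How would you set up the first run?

Make it a comparison of two reductions, because a shift alone does not mean that each protein has one anchor. Conditions like yours give an unexpectedly heavy conjugate with an anti-MET nanobody, likely through opening of the internal disulfide and addition of extra PEG-lipids. That is a qualitative gel finding, and it may or may not carry over to your binder and lipids.

Split the protein and add a 200-fold molar excess of TCEP. Give one half 5 minutes at room temperature, or 15 on ice, and give the other your drafted treatment. Desalt, couple both to the same liposomes, and load them alongside untreated nanobody. Expect single attachment around 18 kDa and dimer around 30 kDa, and look for an additional band between them. For production, I would replace half of the maleimide lipid with methoxy-PEG-DSPE, giving 4 mol% of each.

Should no extra band appear, keep your draft. Should its share be equal in both lanes, reduce more gently still and look into odd PEG migration or reaction with amines. Should your drafted treatment enrich it, move to the mildest reduction that attaches the protein efficiently.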